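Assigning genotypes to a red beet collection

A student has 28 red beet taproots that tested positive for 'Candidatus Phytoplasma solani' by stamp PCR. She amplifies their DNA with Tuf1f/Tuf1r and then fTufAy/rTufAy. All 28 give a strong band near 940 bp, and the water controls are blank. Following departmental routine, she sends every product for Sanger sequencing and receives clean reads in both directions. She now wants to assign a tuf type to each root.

She can assign the types directly from her reads. Extra amplification becomes necessary when stamp-positive roots give faint or absent tuf bands, as often happens with beet. Those extracts are rerun with fusAF1/tufBR1 and then fusAF2/tufBR1. Here every root yielded a strong product, so a second system has nothing to recover. Likewise, a TaiI digest is needed when typing rests on HpaII patterns, which confuse tuf-d with tuf-b. Her sequences already contain that distinction.

The ordinary procedure is therefore sufficient. She should remove poor-quality read ends, assemble the two directions into a consensus for each root, and settle disagreements by inspecting the chromatograms. She then aligns the consensuses with tuf-a, tuf-b1, tuf-b2 and tuf-d references trimmed to the fTufAy/rTufAy region. After confirming that her reads cover the positions at which the references differ, she assigns each root to the type it matches.

Her report should give the count for each type and state that the standard primers amplified the entire collection.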